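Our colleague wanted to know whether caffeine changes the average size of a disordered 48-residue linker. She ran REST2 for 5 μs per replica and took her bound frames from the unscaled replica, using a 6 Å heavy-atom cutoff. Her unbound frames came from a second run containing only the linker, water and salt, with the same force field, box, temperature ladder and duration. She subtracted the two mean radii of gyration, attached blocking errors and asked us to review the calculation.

The first thing most people would do is subtract the unbound mean from the bound mean, and here that is correct.

That subtraction becomes unreliable when both sets are cut from one ligand-containing trajectory. The ligand may then capture compact conformations, leaving an expanded and thinly sampled remainder that makes binding look like compaction. Her unbound frames, however, come from a matched run with no caffeine in it. Nothing could have sorted those conformations by binding, so they already represent the ligand-free linker, and no further reference simulation is needed.

She should proceed as planned. The change in radius of gyration is ΔRg = Rg(bound) − Rg(unbound), and its uncertainty is the square root of the sum of the two squared blocking errors. A negative value clearly beyond that uncertainty means that the caffeine-bound linker is smaller on average in this force field. A value within it means that no change in mean size was detected. We approve the calculation as an answer to her question about average size.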